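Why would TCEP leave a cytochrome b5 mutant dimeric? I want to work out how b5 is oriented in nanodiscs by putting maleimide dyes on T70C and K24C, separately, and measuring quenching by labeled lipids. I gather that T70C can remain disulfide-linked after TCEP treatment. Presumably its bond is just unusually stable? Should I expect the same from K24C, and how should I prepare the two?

Reduce both with 10 mM DTT for 30 minutes. Both are largely dimeric, and DTT reduces both. T70C does withstand TCEP, though that need not mean an unusually stable bond, since reaction conditions might account for it. K24C could respond differently to TCEP.

Desalt thoroughly, check for monomer on a nonreducing gel, and immediately give fivefold dye for two hours. Overnight labeling with excess dye hits amines, which would scramble your orientation measurement. Map each variant's peptides by tandem mass spectrometry, and assemble nanodiscs with those labeled only on cysteine.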